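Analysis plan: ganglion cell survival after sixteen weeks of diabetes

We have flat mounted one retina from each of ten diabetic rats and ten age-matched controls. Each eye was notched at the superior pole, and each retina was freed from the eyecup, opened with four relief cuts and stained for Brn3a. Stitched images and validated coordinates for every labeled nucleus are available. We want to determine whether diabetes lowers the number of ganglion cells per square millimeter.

The primary outcome will be density within the anatomical region preserved in all twenty retinas. Dissection removes a variable amount of the cell-poor periphery, so dividing by each mount's own area inflates density even with perfect counting. If diabetic retinas lose more edge, real cell loss could be hidden. Total counts are biased downward by the same trimming.

1. We will put all images on one spatial scale, locate each optic disc and outline the tissue, excluding relief cuts.
2. Every tissue pixel will be assigned a distance from the disc and an angle from the superior notch.
3. We will close the cuts computationally, because their differing positions would shrink the overlap. Pixels will be binned into thin concentric rings and ordered by angle, and empty pixels within cuts will be dropped. Each ring will become a centered row, with cell counts carried along. Holes and folds will stay in place as missing data.
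4. Transformed masks from both groups will be aligned at the disc. Their intersection defines the common region, and their union approximates an intact retina.
5. Cells inside the common region will be divided by its area, giving one value per rat for the group comparison.
6. Missing tissue, estimated as union area minus mount area, will be compared between groups. We will inspect the margins before attributing it to dissection, since smaller eyes and shrinkage also reduce area.
7. We will subtract the mean control density map from each retina's map to look for consistent local deficits.

The usual size of this bias is not well established, so we will report whole-mount and common-region densities together. A difference that shrinks in the common region will suggest unequal coverage. Our conclusions will not extend to the excluded periphery.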